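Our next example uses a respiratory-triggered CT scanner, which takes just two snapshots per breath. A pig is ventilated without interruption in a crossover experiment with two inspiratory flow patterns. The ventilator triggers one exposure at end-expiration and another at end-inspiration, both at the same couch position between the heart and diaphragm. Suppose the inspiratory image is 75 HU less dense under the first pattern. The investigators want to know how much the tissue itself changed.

In this part of a pig's chest, lung density climbs as you approach the hila, at roughly three Hounsfield units a millimetre. Now, which way does lung move on inspiration? It moves towards the tail. So your second snapshot catches denser tissue that has slipped in from the cranial side. Triggering fixes the timing, but the tissue moves just as it does in continuous scanning. Simply subtract the images and you will probably miss some of the fall, which makes seventy-five a conservative figure.

To estimate the remainder, trigger three adjacent slices together, omit the large vessels and airways, and fit inspiratory density against distance towards the head. Get the caudal displacement from deformable registration of expiratory and inspiratory volumes. Multiply slope by displacement, and subtract that from your signed change. Three units per millimetre over two millimetres turns minus seventy-five into minus eighty-one. Do this for each flow pattern.

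Remember that laboratories disagree about the gradient and the correction is unproven. Measure your own slope, and test the answer against tracked tissue in your volumes.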